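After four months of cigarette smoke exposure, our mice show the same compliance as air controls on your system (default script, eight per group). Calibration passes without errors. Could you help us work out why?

The likeliest explanation is that any emphysema is still too mild for the default measurements to detect. Four months of smoke often changes mechanics only slightly, and airspaces can enlarge without a measurable rise in compliance. With calibration passing, an instrument fault is unlikely.

I would check these possibilities in order:

- The readout may be too insensitive. Single-frequency compliance covers only tidal volumes, so look in your existing files for lower tissue elastance (H), higher inspiratory capacity and an upward shift of the pressure-volume curve. Next time, finish with a full-range curve from the oxygen-degassed lung to 35 cmH2O, if your configuration supports it. This terminal maneuver adds total lung capacity and residual volume.

- The exposure may have caused little damage. Six months is more usual, and C57BL/6 mice are only moderately susceptible. Confirm delivery from chamber particulate levels and carboxyhemoglobin immediately after a session.

- Other changes may mask the effect. Smoke-exposed mice gain less weight, and inflammation can stiffen the lung. Compare absolute values rather than dividing by body weight, and measure at a fixed interval after the last exposure, such as 24 hours.

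- Variation may hide a small difference. Eight per group reliably detects only a shift of about 1.5 standard deviations. Calibration also won't catch a leaking tracheal tie or breathing efforts, so inspect the traces, hold PEEP at 3 cmH2O and give two deep inflations before measuring.

The most direct way to separate these is to measure mean linear intercept in lungs fixed at 25 cmH2O. Enlarged airspaces mean the model worked, and morphometry and lung volumes can serve as your endpoints. Normal airspaces call for longer or stronger exposure. If you still doubt the measurement, a few mice studied three weeks after elastase should show clearly increased compliance.

If any exposed animals remain, keep them on smoke to six months while you check the histology.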